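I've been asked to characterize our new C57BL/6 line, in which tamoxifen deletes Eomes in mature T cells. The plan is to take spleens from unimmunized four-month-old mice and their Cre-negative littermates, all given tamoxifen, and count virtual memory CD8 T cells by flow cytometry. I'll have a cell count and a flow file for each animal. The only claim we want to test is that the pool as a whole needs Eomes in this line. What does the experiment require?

The most important step is to match the gate to the claim, and this claim is about whether the whole pool needs Eomes.

A genotype comparison would normally make me think about Ly49. In these spleens, the usual virtual memory gate holds a Helios-enriched Ly49+ population alongside the Ly49− cells, and the two have different requirements. Losing T-bet detectably lowers only the Ly49− cells, while losing the TGF-β receptor sends the two in opposite directions. Labs have had differing results, so for either of those deletions I would stain a few mice for Ly49 and work out the comparison with and without the positive cells.

Both fractions require Eomes, however, and we aren't attributing anything to one of them. A fall in the combined count would mean exactly what we want to claim. The ordinary gate is right, so my steps are these.

1. I'll harvest mutants and littermates at the same interval after tamoxifen, process them together, and count the live cells from each whole spleen.
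2. I'll stain for viability, CD3, CD8, CD44, CD122 and CD49d, and fix an aliquot to confirm the loss of Eomes protein.
3. I'll select live singlet CD8 T cells and then the CD44hi CD122hi CD49dlo population, using the same boundaries for both genotypes.
4. For each mouse, I'll divide the events in that gate by all live singlet events and multiply by the live spleen count. This gives cells per spleen, which I need because a percentage can move when other CD8 cells change.
5. I'll compare frequency and number between genotypes, treating each mouse as one replicate.

I'll book the cytometer for our standard panel and report the undivided pool.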